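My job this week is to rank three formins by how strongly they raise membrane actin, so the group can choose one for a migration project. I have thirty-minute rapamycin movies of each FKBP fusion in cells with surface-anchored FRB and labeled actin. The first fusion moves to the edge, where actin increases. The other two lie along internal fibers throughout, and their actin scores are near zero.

If I sort these scores, I may just be ranking ease of delivery. Two candidates never got to the membrane, probably because actin holds them, so I must mark them as untested.

First I will check that free FKBP relocates in those cells. If it does, I will record baselines and combine rapamycin at 1 µM with latrunculin A at 500 nM to release the formins. Checking each minute, I will wait roughly 15–20 minutes for actin nodes and membrane capture. Then I will do three warm washes inside about three minutes, dropping latrunculin but maintaining 1 µM rapamycin, and follow recovery from the moment I finish.

All three candidates need this treatment for the ranking, because regrowth is not comparable with assembly in undisturbed cells. Each also needs a matched pulse without rapamycin. I will score actin in the outer 1 µm relative to the cytoplasm and confirm that the edge really brightens. The recipe is based only on DAAM1, so I will verify each formin's arrival before assigning it a rank.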